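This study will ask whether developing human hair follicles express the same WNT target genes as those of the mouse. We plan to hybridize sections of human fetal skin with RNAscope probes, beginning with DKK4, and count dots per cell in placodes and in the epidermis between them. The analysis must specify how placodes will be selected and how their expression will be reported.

The natural first choice would be to outline placodes by DKK4, as in mouse. That would miss them, because uncultured human fetal placodes give essentially no DKK4 signal despite expressing other WNT targets. The reason is unresolved. Endpoint RT-PCR does detect the transcript, so it will not be used to predict staining.

We will instead outline placodes by EDAR in promptly fixed, uncultured sections, and score DKK4 within them against a negative control probe. We expect background counts.

To make those counts interpretable, we will culture pieces of each specimen on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, conditions that work in week 12 scalp. Parallel pieces will receive vehicle. Neither group will enter the estimate of native expression, since even unstimulated explants can stain weakly.

Where stimulated pieces stain and uncultured EDAR-positive placodes do not, we will accept the probe and report DKK4 as below in situ detection for that age and site.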